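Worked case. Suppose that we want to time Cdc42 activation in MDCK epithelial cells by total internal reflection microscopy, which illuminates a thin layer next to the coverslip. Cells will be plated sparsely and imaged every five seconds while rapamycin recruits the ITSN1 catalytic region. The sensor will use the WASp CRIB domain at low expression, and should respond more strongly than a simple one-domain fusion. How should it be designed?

The task invites us to add copies of a binding domain, in an assay that measures change from a resting state. Several attached copies seldom all detach at once. This helps them hold their target, but may also make a negligible attraction to something else significant.

Here the competing attraction could be between WASp and membrane phosphoinositides, a mechanism that remains untested. Sensor attached in advance would already lie in the illuminated layer. It would raise the baseline and probably reduce the fractional increase, so that the onset might be missed or dated too late.

In HeLa cells, two directly linked WASp CRIB domains do reach the plasma membrane before stimulation, despite a weak promoter. Placing the fluorescent protein between them, or fusing one domain to dimericTomato, partly prevents this and gives more relocation than a single domain. Whether MDCK cells behave alike must be checked.

Build the sandwich, the dimer and a single-domain reference. Examine them first by confocal microscopy, where the cytosol is visible, alongside free fluorescent protein, and eliminate designs with a strong resting rim. Add rapamycin for five minutes, and calculate background-corrected cytosolic depletion as 100 × (1 − after/before). Use the remaining design with the greatest depletion, probably the dimer, for the timing experiment.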